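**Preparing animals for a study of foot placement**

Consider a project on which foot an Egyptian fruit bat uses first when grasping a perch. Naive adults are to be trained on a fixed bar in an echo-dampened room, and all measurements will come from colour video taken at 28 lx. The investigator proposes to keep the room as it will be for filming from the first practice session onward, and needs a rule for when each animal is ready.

A training schedule should be chosen by looking at the conditions under which the animal must eventually perform. Lighting calls for a separate stage when Egyptian fruit bats are to be tested in near darkness. Beginners at about 0.76 lx fail to achieve 80% landing success even over some 100 trials, so animals intended for such tests are taught in the light and then retrained at the dim level.

In this project, however, filming takes place at 28 lx, a level at which naive bats learn the task. The investigator's proposal is therefore sound, and it has the ordinary advantage that nothing about the room changes when measurement begins.

Set the illumination to 28 lx, secure the bar, and reward successful landings. Score every trial and calculate each animal's daily success as landings divided by trials. A bat is ready when this figure is at least 80% on two consecutive days. At that point, begin filming its feet under the same lighting.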